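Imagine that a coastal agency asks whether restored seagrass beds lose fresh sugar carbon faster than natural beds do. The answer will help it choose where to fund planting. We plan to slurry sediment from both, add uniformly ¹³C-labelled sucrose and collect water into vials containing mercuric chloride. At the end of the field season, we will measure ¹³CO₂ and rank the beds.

Think about what is sitting in those vials all summer. There are cells, and there is uneaten labelled sugar. We know from practice that such samples sometimes show signs of metabolism despite the poison. If one bed's vials gain ¹³CO₂ in the box, our ranking could be wrong.

So we keep two records. Every time we sample, time zero included, we freeze two millilitres at once at minus twenty Celsius. We seal another three under nitrogen with fifty microlitres of saturated mercuric chloride, and we make sure it goes in and gets mixed. Researchers have used this arrangement, though how much it improves on poisoning alone hasn't been tested.

Gas chromatography–mass spectrometry on the frozen portions tells us how much sucrose had disappeared. How much labelled inorganic carbon could that yield? At most, twelve moles per mole. Some carbon goes into biomass and other products, so smaller failures can hide below that line. When a vial's ¹³C above background crosses the line by more than measurement error, reject it and tell the agency. Then rank the beds.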